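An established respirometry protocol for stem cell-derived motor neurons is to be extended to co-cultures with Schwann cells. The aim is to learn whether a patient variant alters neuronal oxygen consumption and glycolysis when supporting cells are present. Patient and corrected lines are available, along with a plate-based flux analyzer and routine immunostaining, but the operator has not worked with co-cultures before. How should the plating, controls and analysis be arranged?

Compare patient and corrected neurons with and without one common batch of healthy Schwann cells. The analyzer measures whole wells, so assigning a difference to neurons needs a separate readout.

1. Pilot the conditions. Keep the established neuronal density, coating and maturation time, then add Schwann cells at about one per ten, five and two neurons for three to seven days. Choose a ratio giving healthy, even cultures.
2. Plate each neuronal line alone and in co-culture, plus Schwann cells alone, all in the same medium. Use five or six randomized wells per condition, background wells and at least three independent differentiations.
3. Retitrate FCCP for the co-culture. Measure glycolysis with a glycolytic rate assay, since ECAR includes respiratory CO2. Wash gently, because neuronal networks peel easily.
4. Fix the assay plate and count ISL1-positive neurons and SOX10-positive Schwann cells. Unequal survival or proliferation can mimic a metabolic phenotype.
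5. Report rates per well with both counts, and test the interaction between genotype and co-culture, using differentiation as the replicate. Subtracting Schwann-only rates is only approximate, because each cell type alters the other.

For a neuron-specific result, use Schwann-conditioned medium or inserts removed before the assay, accepting that both miss contact-dependent effects.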